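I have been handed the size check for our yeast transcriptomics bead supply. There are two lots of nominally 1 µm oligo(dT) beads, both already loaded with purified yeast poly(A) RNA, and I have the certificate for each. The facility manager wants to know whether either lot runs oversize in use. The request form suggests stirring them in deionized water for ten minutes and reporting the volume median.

I must size both lots in our high-salt, SDS-containing binding buffer. Although salt screening makes water sound safer, loaded beads can reach roughly 3–6 µm there within minutes despite hard stirring, while staying near 1.1 µm in such buffer. I could end up rejecting a good lot. I will probe-sonicate, measure immediately and every five minutes, and confirm by microscopy, starting at our highest working concentration. I cannot be sure yeast RNA behaves identically, so I will follow a water aliquot alongside, without treating it as my single-bead reference.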